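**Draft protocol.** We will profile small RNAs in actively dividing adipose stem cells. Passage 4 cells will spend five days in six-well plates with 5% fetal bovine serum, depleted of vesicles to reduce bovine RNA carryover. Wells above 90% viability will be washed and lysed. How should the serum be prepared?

**Comments.** Reducing this background means altering what the cells live on. Any bulk separation carries off some useful material, so cleanliness alone is a poor guide. Losing growth factors here could give you profiles of stalled cells labelled as dividing ones.

Avoid 100 kDa ultrafiltration, which strips most protein and can slow growth, even at 10% serum, without failing your viability threshold. PEG leaves about four times as much protein for similar particle removal and supports growth at 5%, though it is not widely validated.

1. Mix four parts serum with one part sterile 50% w/v PEG 6000.
2. Leave overnight at 4°C.
3. Centrifuge at 1,500 × g for 30 minutes.
4. Sterile-filter the supernatant and use it at 5%.
5. Include a PEG-only culture and a cell-free medium blank.
6. Before sequencing, confirm that five-day proliferation matches that in 4% untreated serum, the equivalent dose.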